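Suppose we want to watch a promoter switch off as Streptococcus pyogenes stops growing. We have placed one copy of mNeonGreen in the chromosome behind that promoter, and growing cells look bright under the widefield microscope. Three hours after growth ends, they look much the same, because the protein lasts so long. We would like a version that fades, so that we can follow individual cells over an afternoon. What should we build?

Most people would add an ssrA degradation tag ending in ASV, the usual compromise in E. coli. But degradation also removes reporter during growth, and here ASV leaves cells almost invisible before shutdown begins. Instead, use the species' own full ssrA tag with its last three residues changed to LDD. Although often considered stable, this version loses about half its signal within three hours of blocking translation, while cells stay visible. The evidence is narrow, so confirm that growing cells outshine a promoterless control, then block translation and measure the fading yourself.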